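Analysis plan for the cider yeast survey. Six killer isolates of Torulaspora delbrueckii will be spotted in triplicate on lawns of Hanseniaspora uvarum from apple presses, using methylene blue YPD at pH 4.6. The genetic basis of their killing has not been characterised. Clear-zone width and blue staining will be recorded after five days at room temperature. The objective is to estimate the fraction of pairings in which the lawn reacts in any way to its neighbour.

Both planned measurements detect inhibition or death, whereas the objective covers any reaction. Kodamaea ohmeri LESF 1474 escapes both when grown beside the Klus toxin producer Saccharomyces cerevisiae DSM-70459: it develops a late white halo enriched in elongated cells, with no detectable killing. That halo requires the satellite RNA encoding Klus. If Hanseniaspora does something similar, which remains an open question, our fraction would be too low.

We will therefore retain all plates and score white rings as a second outcome, setting the endpoint with that reference pair on the same medium. Should the pair be unavailable, we will inspect every two days for two weeks.

For each ring, we will compare the elongated share and colony survival with distant lawn. Where a producer's toxin proves to be satellite-encoded, we will try 5.0 µM cycloheximide first to cure it, verify loss of RNA and killing, and test whether the ring also goes.

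We will report inhibition and ring frequencies separately, listing negatives as "no killing or halo by day N; cell shape not assessed."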